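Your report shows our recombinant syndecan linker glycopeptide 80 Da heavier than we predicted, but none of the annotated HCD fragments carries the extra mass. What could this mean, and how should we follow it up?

It is most likely a sulfate, which falls off so readily in HCD that the fragments look unmodified. It mostly survives gentle positive-mode ionization, so take the sulfate count from the intact precursor. Phosphate on the linker xylose is the main alternative, but usually survives on some fragments.

1. Check the precursor mass, calibrating against nearby known peptides. Sulfate adds 79.957 Da and phosphate 79.966 Da, only about 3 ppm apart at 3 kDa.

2. Inspect the raw spectra for peptide plus phosphoxylose (212.009 Da above the bare peptide, versus 211.999 Da for sulfated xylose), which annotation may have missed. Sulfated sugar oxonium ions would support sulfate.

3. Treat an aliquot with alkaline phosphatase alongside a phosphopeptide control. Losing the 80 Da indicates phosphate, while resistance supports sulfate.

To locate a sulfate, rerun at lower collision energy, with sodium adducts or in negative mode. Until then, report it as a probable sulfate, position unassigned.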